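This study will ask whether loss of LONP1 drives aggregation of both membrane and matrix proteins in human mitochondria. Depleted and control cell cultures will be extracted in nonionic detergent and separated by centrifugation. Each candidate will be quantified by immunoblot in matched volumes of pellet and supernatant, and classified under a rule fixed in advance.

The primary analysis will use lysates sonicated in detergent before centrifugation, with eight 5-second pulses on ice. Gentle extraction alone is insufficient because, in LONP1-depleted human cells, it pellets COX2 that sonication can release, whereas CLPX and TID1 are insoluble either way.

The outcome will be pellet/(pellet + supernatant), compared between depleted and control cultures. An excess found only in parallel unsonicated portions will be classed as detergent-insoluble but sonication-sensitive, with no mechanism assigned. Only an excess that persists after sonication will be classed as strongly insoluble.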